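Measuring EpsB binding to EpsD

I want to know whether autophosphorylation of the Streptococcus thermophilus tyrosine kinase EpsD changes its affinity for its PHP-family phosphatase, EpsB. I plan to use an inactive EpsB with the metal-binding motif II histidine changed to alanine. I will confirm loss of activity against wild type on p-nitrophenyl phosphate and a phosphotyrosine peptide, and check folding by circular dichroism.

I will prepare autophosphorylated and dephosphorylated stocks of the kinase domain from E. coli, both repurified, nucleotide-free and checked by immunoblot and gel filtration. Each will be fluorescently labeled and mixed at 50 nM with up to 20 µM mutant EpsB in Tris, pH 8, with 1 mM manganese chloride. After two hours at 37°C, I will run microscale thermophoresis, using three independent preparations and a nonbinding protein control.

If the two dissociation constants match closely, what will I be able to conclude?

Your binding mixture is also a good phosphatase reaction. Manganese, pH 8 and 37°C all favor PHP-family activity, and removing one metal-binding histidine may weaken the site without abolishing catalysis. At 1 mM, manganese could partly refill that site and restore some turnover.

Very little would be needed. At the top of the titration you have 400 times more EpsB than EpsD, so the enzyme never has to work through multiple substrate molecules. If a bound phosphotyrosine is hydrolyzed at a rate of just once an hour, most of the phosphate could be gone in two hours. A mutant thousands of times slower than wild type could manage that while looking dead in a short assay with dilute enzyme and excess p-nitrophenyl phosphate or peptide. Both titrations would then be measuring dephosphorylated EpsD, and the constants would match.

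Your other checks do not exclude this. Circular dichroism reports folding, and the immunoblots describe the stocks before they meet EpsB. The reverse problem, rephosphorylation of the dephosphorylated stock, is ruled out by the absence of nucleotide. Gel filtration and the nonbinding control make aggregated stocks and general stickiness less likely explanations. Three preparations will establish reproducibility, but phosphate loss would reproduce too.

Matching constants alone would therefore not show that phosphorylation leaves affinity unchanged. I cannot say that your mutant will retain enough activity, but I am confident that the present controls could miss it. Simply omitting manganese is a poor escape, because the metals help bind phosphate, and removing them could erase the very preference you are looking for.

Before the full titrations, incubate labeled phosphorylated EpsD with and without 20 µM mutant under your exact conditions, stop the reactions in hot SDS, and compare the phosphorylated forms on a Phos-tag gel. If phosphate is lost, shorten and cool the incubation until it survives while binding still reaches a plateau. Once it survives through the measurement, matching constants would support the conclusion that autophosphorylation has little effect on this kinase domain's affinity for this EpsB mutant.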